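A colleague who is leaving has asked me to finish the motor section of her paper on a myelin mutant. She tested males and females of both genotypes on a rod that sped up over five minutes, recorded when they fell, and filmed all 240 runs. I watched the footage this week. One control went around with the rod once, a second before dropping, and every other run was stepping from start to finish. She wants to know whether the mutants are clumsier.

Her endpoint will do. Splitting a trial at the first passive rotation matters when mice spend appreciable time on the rod afterward, because grip or willingness to hang on can then drive the result. One second in a single run cannot meaningfully shift a group mean. I am going ahead with a repeated-measures analysis of her fall latencies, including genotype and sex, and will report the difference with its confidence interval. Earlier falls would fit a coordination deficit. I will add a sentence saying that rotations were almost absent.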